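What was in the part you didn't keep? Fat cells differentiated from mouse marrow stroma can settle with their precursors, probably because they look lipid-filled before becoming buoyant. Harvesting only the surface after centrifugation then sends the desired cells to waste.

In crabs, a molting hormone is concentrated in small regions of a fragile storage organ. Leave those behind during dissection and the hormone seems to have been released, although an evenly distributed reference peptide looks fine. Both procedures selectively lose what matters most.

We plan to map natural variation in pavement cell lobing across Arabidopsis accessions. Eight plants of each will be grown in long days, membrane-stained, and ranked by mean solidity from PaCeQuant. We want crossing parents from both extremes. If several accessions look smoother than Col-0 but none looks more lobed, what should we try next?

The ranking rests on recovered objects, and losses concentrated at one extreme compress that end of a scale. Large, highly lobed cells, which PaCeQuant probably segments less well, are our pellet or torn tissue. The smooth accessions, like the reference peptide, offer false reassurance. We could be overlooking the parent we need.

More-lobed accessions can resemble Col-0 in automated data, though resemblance alone proves nothing. Recheck the existing images before screening more lines.

1. Inspect overlays for missed or split cells.
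2. Blind to accession, trace all complete, in-focus cells meeting each field's diagonal, 60–100 per accession in each of two or three replicates.
3. Estimate differences from Col-0 by both methods, with plants as replicates.
4. If they disagree, or detection depends on shape, choose parents by semi-manual solidity and circularity.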